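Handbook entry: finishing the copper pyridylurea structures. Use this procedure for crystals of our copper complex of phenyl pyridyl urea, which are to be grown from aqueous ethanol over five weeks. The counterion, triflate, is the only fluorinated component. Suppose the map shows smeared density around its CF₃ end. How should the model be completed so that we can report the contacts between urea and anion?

1. Identify what carries the CF₃. Weeks in aqueous ethanol turn the aryl CF₃ of one urea carboxylate salt into COOH, which justifies mass checks on similar compounds. Here it belongs to triflate and no aryl CF₃ is present, so ordinary disorder modelling applies.
2. Locate two orientations in the difference map, since triflate commonly occupies more than one.
3. Restrain equivalent distances and displacement parameters, because overlapping sites refine poorly unaided.
4. Refine occupancies summing to one, as both orientations represent one anion. Once the residual map is clean, report the contacts.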